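My first guess about poor Hedgehog secretion from fly cells would be that the protein's cholesterol anchor holds it back. That misses something: maturation uses up cholesterol, which these cells cannot make, so overproduction can leave precursor stranded inside. Well-fuelled cells can lack one thing that a particular job demands.

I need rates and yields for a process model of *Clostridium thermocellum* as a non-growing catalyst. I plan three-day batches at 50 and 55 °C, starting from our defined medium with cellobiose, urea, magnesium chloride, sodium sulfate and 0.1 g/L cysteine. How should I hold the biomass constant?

I'll be creating a shortage deliberately, and if the job itself needs what I remove, output will read low. Urea is the obvious choice, but ammonium may be my cholesterol, though as an enzyme activator rather than a reactant. Whatever the mechanism, nitrogen-free cells quit after about a day with half the cellobiose left. My model would give the catalyst too short a life.

I can't supply everything without getting growth, so urea stays and sulfur goes down: no sodium sulfate, and cysteine at 0.01 g/L. I'll allow about one doubling and use only data from the plateau onward. The model gets fermented cellobiose (moles consumed minus half the moles of glucose released), with separate rates for successive intervals, since they decay, particularly at 55 °C.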